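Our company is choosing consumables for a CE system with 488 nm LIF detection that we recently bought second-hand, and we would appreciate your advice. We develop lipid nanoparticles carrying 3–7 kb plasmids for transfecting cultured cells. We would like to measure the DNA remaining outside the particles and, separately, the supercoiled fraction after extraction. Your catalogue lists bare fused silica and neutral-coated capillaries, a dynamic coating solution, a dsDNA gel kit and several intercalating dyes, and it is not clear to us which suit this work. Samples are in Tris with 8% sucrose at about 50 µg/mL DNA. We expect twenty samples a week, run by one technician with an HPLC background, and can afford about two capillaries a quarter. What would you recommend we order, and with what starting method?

We recommend two neutral-coated 50 µm capillaries, the dsDNA gel kit and a 488 nm dye such as SYBR Green or Gold. Dedicate one capillary to each assay so lipid cannot foul your topology separation. Check that the kit resolves plasmid isoforms, as fragment-sizing gels may not. Bare silica with dynamic coating is a cheaper fallback if fouling is heavy, but needs more conditioning. Avoid pressure-assisted mRNA methods on uncoated silica at positive voltage, where free plasmid can run with the particles.

For free DNA, start with gel-free 25 mM Tris, pH 8.0, or 1× TBE, containing dye at 1:10,000, a 30 cm effective length (40 cm total), 25 °C, reversed polarity at −10 kV with 0.6 psi forward pressure and emission near 520 nm. Free DNA should arrive well ahead of the particles, though your plasmids may need some tuning. Dilute samples 1:50 and inject at 0.5 psi for five seconds, since electrokinetic injection biases recovery. Calibrate with your own plasmid in matched buffer, and confirm that a spike is recovered in the early peak. Measure total DNA after Triton or propanol lysis, using matched standards, since encapsulated DNA stains weakly and area percentages overstate the free fraction.

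For supercoiled fraction, lyse with about 1% Triton, column-purify, and run roughly 1 µg/mL in the dye-containing gel at 100 to 200 V/cm, also reversed. Identify peaks with nicked and linearised controls, and extract untreated plasmid alongside to check for handling damage. Isoforms bind dye differently, so keep its concentration fixed.

Avoid hydroxide rinses unless the coating permits them, and confirm cartridge compatibility and laser performance before ordering. A PicoGreen plate assay makes a useful cross-check and is simpler if you only need routine encapsulation figures.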